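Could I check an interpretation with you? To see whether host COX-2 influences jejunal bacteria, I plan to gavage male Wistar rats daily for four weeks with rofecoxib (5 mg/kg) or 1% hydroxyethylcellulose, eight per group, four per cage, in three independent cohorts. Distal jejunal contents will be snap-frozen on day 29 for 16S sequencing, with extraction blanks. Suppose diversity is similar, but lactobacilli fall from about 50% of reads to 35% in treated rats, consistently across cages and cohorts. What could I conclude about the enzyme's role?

If I imagine this study wrongly crediting COX-2 despite clean blanks and agreeing cohorts, the step I would revisit is the jump from drug to enzyme. Rofecoxib passes through the gut lumen, and if it inhibited lactobacilli directly, it would do so in every cage and cohort. The vehicle group could not reveal that.

How plausible is it? A 250 g rat receives about 1.25 mg, which sounds substantial in a few millilitres of gut fluid. However, rofecoxib is poorly soluble, so I would expect dissolved concentrations of roughly tens of micromolar at most, falling as it is absorbed. It would have to suppress lactobacilli selectively at that modest, passing exposure. Celecoxib has some activity against Gram-positive bacteria, but that is not a general property of COX-2 inhibitors, and I see no good reason to assign it to rofecoxib. Meanwhile, this dose should inhibit host COX-2 well and largely spare COX-1. A host effect is much the likelier explanation.

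I also wonder whether the lactobacilli really declined, since reads are proportions. Their share would go from 50% to 35% if their numbers roughly halved, or if everything else nearly doubled. Either is plausible, and similar diversity does not distinguish them. That limits the wording, although both would be real changes in the community. Quantitative PCR for total bacteria and lactobacilli per gram of contents would tell you which occurred.

I would conclude that four weeks of rofecoxib reproducibly lowers the relative abundance of jejunal lactobacilli without a detectable change in diversity, most likely through COX-2 inhibition. That supports a role for the host enzyme in shaping the community, possibly indirectly through secretion, motility or immunity. A growth assay with jejunal isolates or a structurally different selective inhibitor would strengthen the attribution, but it is a reasonable reading as it stands.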